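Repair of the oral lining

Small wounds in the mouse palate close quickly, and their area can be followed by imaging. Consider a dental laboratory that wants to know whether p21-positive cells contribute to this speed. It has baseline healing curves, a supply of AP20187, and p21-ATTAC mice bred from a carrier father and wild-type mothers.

These carriers should first be intercrossed to obtain homozygotes for both drug and vehicle groups. In skin, one 2 mg/kg dose can slow healing with two transgene copies yet fail with one, probably through insufficient caspase. Inject just before injury, since skin makes p21 from stored message within roughly 90 minutes and later ablation misses the early contribution. Compare the fraction of initial area remaining on days 1–3. Skin findings are mixed across laboratories and may not transfer to palate, so verify killing by p21 protein staining at 24 hours, counting epithelium and connective tissue separately.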